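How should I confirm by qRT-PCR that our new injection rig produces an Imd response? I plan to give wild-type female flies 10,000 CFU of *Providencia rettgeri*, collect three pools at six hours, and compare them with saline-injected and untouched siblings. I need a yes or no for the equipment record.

**Best answer:** A strong stimulus can leave a marker unable to rise further, which matters when you must detect more than the normal response. This probably explains why Diptericins at your dose and time can miss a lost inhibitor that *Attacin D* picks up. Stimulus-dependent Toll input can likewise disguise loss of a Relish-only repressor. Labs differ on this, so check it if you ever study such mutants.

You, however, are only asking whether the pathway turns on, and Diptericin reports that well. Measure *DptA* against a reference such as *RpL32*, calculate fold change over the untouched flies, and record a yes if infection raises it well above the saline group.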